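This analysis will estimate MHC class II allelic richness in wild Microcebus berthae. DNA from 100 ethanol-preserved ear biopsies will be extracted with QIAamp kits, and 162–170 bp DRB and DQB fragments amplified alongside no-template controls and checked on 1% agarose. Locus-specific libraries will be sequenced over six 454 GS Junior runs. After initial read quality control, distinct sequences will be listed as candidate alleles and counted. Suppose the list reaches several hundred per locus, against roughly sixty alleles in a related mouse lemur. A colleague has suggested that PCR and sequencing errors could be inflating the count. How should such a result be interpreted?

I first check how many alleles these animals could carry. One hundred diploids have at most 200 at a single-copy locus, and reaching that would require every animal to be heterozygous with no allele shared. Several hundred is beyond that ceiling.

Counting distinct sequences works for confirmed Sanger genotypes, where the signal averages over many molecules and rare errors disappear. A 454 read descends from one molecule, so it retains that molecule's PCR substitutions or chimeric junction and may add a homopolymer indel. Many such reads pass quality filters. How many would I need? As a rough illustration, if just 1% of 50,000 reads carried errors, that would give 500 faulty reads, enough for hundreds of distinct variants. Actual error fractions are probably higher. Clean no-template controls and a correctly sized gel band would reveal none of this.

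Could gene duplication raise the ceiling instead? It occurs in the MHC, but I would then expect more than two well-supported, reproducible sequences per animal. Errors should produce one or two dominant sequences with a tail of rare near-copies and recombinants, which I think much likelier here.

I would therefore agree with your colleague and treat the list as heavily inflated, giving no evidence that M. berthae is more diverse than its relative. I would call alleles within each animal, set a minimum read depth, and remove low-frequency variants explained as substitutions, homopolymer indels or chimeras of its dominant sequences. Rare alleles should be confirmed by independent PCR, since recurrence across animals can also reflect systematic 454 errors. The validated count will probably fall to tens per locus. Only then would I compare it with the relative's sixty, rarefied to the same number of animals.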